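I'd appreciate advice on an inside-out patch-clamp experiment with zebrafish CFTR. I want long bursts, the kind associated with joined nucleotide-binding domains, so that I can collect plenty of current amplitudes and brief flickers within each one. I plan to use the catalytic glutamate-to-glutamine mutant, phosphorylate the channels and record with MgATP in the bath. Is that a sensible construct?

Yes, it is. The mutation causes trouble when someone assumes it prolongs closure in a protein for which the only evidence is a closed structure or a mostly closed population. Surface-tethered bovine MRP1 in detergent at room temperature, for example, separates its domains just as soon with the mutation as without it.

Your channel is zebrafish CFTR, where this substitution greatly prolongs dimer-associated bursts. That is already knowledge about duration, in your protein and with your kind of readout. You don't need to screen it against vanadate-treated and untreated wild type before choosing it.

Activate the channels as planned and keep MgATP in the bath. Favor patches with a single active channel, so that overlapping currents don't confuse the analysis. Define bursts by your usual criterion, then measure amplitudes and flicker durations within them. A brief interruption of current within a burst need not mean that the domains have parted. Describe the values as those of the mutant when you write them up, and go ahead with this construct.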